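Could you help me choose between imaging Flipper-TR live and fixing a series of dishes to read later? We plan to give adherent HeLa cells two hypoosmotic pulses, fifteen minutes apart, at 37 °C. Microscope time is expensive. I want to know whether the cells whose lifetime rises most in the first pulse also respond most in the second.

Paying extra to keep a specimen alive always makes me ask whether the signal needs it, since labels often outlast the life they report. Tuberculosis bacteria stained with viability dyes, for instance, keep their live or dead readings through formaldehyde. Flipper-TR differences can likewise persist in cells stained alive and fixed while swollen, and overlooking that can cost you an easy comparison of groups.

Your question, though, pairs two responses within each cell. However well the first was preserved, a fixed cell could never give the second.

So image live. Stain with 1 µM probe for 40 minutes at 37 °C, follow one field through both pulses, and compare each cell's two rises from their preceding baselines.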